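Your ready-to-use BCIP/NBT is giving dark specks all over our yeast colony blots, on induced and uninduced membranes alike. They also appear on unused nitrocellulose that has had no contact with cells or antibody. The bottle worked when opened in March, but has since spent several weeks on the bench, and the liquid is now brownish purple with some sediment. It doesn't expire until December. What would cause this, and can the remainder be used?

The substrate has almost certainly deteriorated, and the specks are precipitated dye settling on the membrane. Their appearance on unused nitrocellulose rules out your cells and antibodies as the source. BCIP/NBT should be clear and pale yellow, but light and warmth gradually turn NBT into insoluble purple formazan. Several weeks on the bench would explain it, since the expiry date assumes storage as labelled. Phosphatase carried in on a pipette, or microbial contamination, can do the same.

I would replace the bottle. Filtering removes the particles but won't restore lost reagent, so you could still get purple background and miss weak producers.

If you need to keep working while you wait:

- Pass enough for one day through a 0.2 µm filter, leaving the sediment behind.
- Spot 1 µL each of 1:100, 1:1,000 and 1:10,000 AP conjugate onto nitrocellulose, let it dry, and develop it beside a blank piece for your usual time. Compare with fresh substrate if you can borrow some.
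- If the spots develop promptly and the blank stays clean, you can use it for rough yes/no screening with a known positive. If the signal is weak, the blank stains or sediment returns, discard it as chemical waste.

You can also make your own from separate stocks. To 10 mL of 100 mM Tris pH 9.5, 100 mM NaCl and 5 mM magnesium chloride, add 66 µL NBT and 33 µL BCIP, both at 50 mg/mL, and use it within an hour.

Store the replacement in the dark at the labelled temperature, usually 2 to 8 °C. Pour out what you need and never return leftovers. Wash blots in TBS, since phosphate inhibits AP, develop them in a clean, covered tray, and stop with water.

The existing specks are unlikely to wash off. Strong signals that clearly match colonies are still informative, but repeat any weak or doubtful blots from the master plates.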